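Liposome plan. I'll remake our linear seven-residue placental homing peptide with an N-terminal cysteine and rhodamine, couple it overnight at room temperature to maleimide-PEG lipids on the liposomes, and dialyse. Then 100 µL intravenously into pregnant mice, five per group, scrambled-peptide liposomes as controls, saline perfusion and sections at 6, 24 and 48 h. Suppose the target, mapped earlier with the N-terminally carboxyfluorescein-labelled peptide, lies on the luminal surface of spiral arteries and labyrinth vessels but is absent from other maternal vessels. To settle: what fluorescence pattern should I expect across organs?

The added cysteine could, in principle, disturb binding by such a short peptide. However, the target was mapped with bulky carboxyfluorescein at the same terminus, so a free N-terminus is evidently unnecessary. The seven binding residues remain intact, and PEG provides spacing and multivalent display. Loss of binding is unlikely.

Fluorescence reports where rhodamine is, whether on bound liposomes, inside phagocytes or on degraded peptide. Even without any targeting, liver and spleen would collect PEGylated liposomes, kidney could show released label, and placenta could show some trophoblast uptake or incompletely flushed blood. These signals should also appear with scrambled peptide, so they would not mimic a sequence-specific lining of vessel walls.

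The expected pattern is therefore fluorescence along spiral arteries and labyrinth vessels, clearly stronger than with scrambled liposomes, probably most distinct at 6 to 24 hours and fading by 48. The luminal target is directly accessible from blood. Liver and spleen should be substantially labelled in both groups, with some renal signal possible, while other maternal vascular beds and fetuses should show little. Signal in the clearance organs is compatible with successful placental homing.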